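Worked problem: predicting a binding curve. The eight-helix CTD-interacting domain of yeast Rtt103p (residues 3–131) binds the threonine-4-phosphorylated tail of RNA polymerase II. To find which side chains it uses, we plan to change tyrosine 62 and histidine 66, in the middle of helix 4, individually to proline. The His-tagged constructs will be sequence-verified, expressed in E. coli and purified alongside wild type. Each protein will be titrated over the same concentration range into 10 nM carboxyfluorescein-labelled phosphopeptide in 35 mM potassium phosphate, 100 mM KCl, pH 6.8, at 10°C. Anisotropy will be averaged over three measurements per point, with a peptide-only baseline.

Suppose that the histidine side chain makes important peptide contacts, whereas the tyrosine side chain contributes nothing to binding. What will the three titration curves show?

Let's start with what substitution mapping relies on. It was built around alanine, which trims a side chain while usually preserving the backbone, so lost binding can be assigned to the missing atoms. Proline breaks that assumption in a helix. It lacks the amide hydrogen needed for the helical hydrogen bond, and its ring crowds the preceding turn. We might get away with it in a loop or a helix's first turn, but both our positions are mid-helix.

How much damage should we expect? A mid-helix proline costs roughly 3 kcal/mol, and if only half of that is paid in restoring the binding surface, affinity falls more than tenfold. Helix 4 helps form the peptide groove, so even a local kink matters. Working at 10°C may keep the protein soluble, but neither solubility nor a correct sequence shows that the groove is intact.

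Would alanine pose the same problem? Removing a bulky side chain can disturb packing, but alanine favours helices, and exposed groove positions usually tolerate it, so that risk is much smaller.

We therefore expect wild type to give a rising, saturating curve, and both Y62P and H66P to give strongly right-shifted or nearly flat curves near the peptide-only baseline, assuming they purify. Y62P will look important even though its side chain contributes nothing, and H66P will confound lost contacts with structural damage. We should instead make Y62A and H66A and check their folding by circular dichroism and thermal melting. Y62A should then resemble wild type, while H66A binds more weakly.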